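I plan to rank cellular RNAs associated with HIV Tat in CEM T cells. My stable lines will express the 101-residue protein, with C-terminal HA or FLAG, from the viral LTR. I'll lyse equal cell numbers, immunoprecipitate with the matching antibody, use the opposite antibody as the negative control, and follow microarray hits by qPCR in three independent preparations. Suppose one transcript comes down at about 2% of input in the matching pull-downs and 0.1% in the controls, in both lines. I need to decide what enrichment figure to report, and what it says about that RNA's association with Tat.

I have two numbers that answer different questions. The 2% is recovery relative to input, while 2% divided by 0.1% gives 20-fold enrichment over the control. The antibody swap strengthens that comparison: each antibody recovers the transcript well only when its own tag is present, so direct binding to an antibody or the beads is a poor explanation.

Could the tag be responsible, given that Tat is only 101 residues long? HA and FLAG add about eight or nine residues at the C-terminus, well away in sequence from the activation domain and the basic RNA-binding region around residues 49 to 57. To create this result, two different tags would each have to confer similar binding to the same RNA. Both are acidic, so neither is a likely source of extra RNA affinity. Strong expression from the LTR also depends on Tat transactivation, so well-expressing lines would be further evidence that the protein works. A subtle effect on affinity is possible, but I see no reason to think it explains a 20-fold difference.

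I also need to consider how far the word "associated" stretches. A pull-down can recover RNA through a bridging protein, and without crosslinking, complexes can form after lysis. That could matter for a claim of direct binding in intact cells, but it leaves the measured enrichment unchanged. Likewise, 2% is not the fraction bound in the cell, because capture is incomplete and washing loses material.

I would report approximately 20-fold enrichment over the opposite-antibody control in both lines, alongside the recoveries of 2% and 0.1% of input. I would say that this transcript specifically and reproducibly co-immunoprecipitates with Tat from CEM lysates, regardless of the tag used, and rank it as a well-supported Tat-associated RNA.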